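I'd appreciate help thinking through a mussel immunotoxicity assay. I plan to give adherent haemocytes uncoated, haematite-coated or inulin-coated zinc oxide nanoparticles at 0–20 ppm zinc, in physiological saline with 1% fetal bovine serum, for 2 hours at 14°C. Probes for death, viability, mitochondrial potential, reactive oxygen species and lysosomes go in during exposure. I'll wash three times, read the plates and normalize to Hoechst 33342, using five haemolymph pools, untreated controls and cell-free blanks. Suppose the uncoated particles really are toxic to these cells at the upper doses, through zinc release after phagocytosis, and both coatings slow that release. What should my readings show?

Let's sketch the chain: particles reach the monolayer, are engulfed, dissolve in acidic compartments and release zinc that injures lysosomes and mitochondria. Can that happen in two hours at 14°C? That would be cold for mammalian cells, but it is normal for mussels, whose haemocytes engulf particles within tens of minutes. Zinc oxide then dissolves quickly in acid. We may miss some late death, but uptake would have to be unusually slow for all the early stress signals to stay flat.

These plate assays grew up around firmly attached mammalian lines, and assume that injured cells stay through washing. Haemocytes also adhere strongly, though dying ones can round up and leave. That would make us underestimate death, but erasing the whole response would require losing nearly every affected cell, including mildly stressed ones. We'd see such a loss as falling raw Hoechst signal.

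The method also assumes an optically quiet test substance, whereas zinc oxide absorbs near Hoechst's excitation and haematite absorbs visible light. After three washes, however, we retain only part of a few micrograms per well. Any distortion should be modest, and particle-containing blanks will show background signal, although not quenching inside cells.

So we should see dose-dependent injury with uncoated particles, clearest at the upper doses: more death signal, lower viability and lower mitochondrial potential per Hoechst unit, probably with more reactive oxygen species. The lysosomal signal may rise with particle processing and fall where membranes fail, so its direction is less certain. Both coated forms should stay closer to untreated controls at equal zinc, with their curves shifted towards higher doses. We'd read that as reduced acute toxicity over two hours, since slower release could still cause later damage.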